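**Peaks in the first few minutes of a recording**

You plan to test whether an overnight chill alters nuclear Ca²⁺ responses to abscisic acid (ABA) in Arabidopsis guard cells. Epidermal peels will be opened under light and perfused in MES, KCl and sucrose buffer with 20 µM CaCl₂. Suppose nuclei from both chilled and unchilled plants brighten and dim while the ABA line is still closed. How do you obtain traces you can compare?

Record the baseline in the same buffer made without CaCl₂, keeping the complete recipe for the 3 h opening step. Guard cell nuclei in perfused Arabidopsis peels show Ca²⁺ fluctuations before ABA, and these depend on that 20 µM addition. Averaging over them gives an unreliable reference and leaves later peaks ambiguous. Omitting the calcium largely prevents them without a chelator, and fluctuations still follow ABA. For both chilled and unchilled peels, collect 5 min without added CaCl₂, use that mean as F₀ in (F − F₀)/F₀, and then open the ABA line.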